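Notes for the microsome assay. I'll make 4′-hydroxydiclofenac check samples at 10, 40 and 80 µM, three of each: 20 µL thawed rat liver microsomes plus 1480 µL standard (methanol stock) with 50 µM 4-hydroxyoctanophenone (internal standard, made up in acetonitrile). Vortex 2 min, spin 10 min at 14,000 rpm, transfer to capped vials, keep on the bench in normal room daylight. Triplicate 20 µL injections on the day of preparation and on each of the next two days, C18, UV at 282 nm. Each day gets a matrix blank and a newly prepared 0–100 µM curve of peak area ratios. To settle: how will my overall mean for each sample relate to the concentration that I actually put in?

The microsomes dilute each standard by 1480/1500, or 1.3%. If 10, 40 and 80 µM describe the standards before mixing, the vials will contain 9.87, 39.5 and 78.9 µM. The internal standard is diluted equally, so the area ratio is unaffected.

Recovery should be nearly complete. That much organic solvent precipitates the protein, stops enzyme activity and keeps the metabolite dissolved, and the tiny pellet can hold very little. The ratio also corrects for injection volume and slight evaporation, while each day's curve takes care of changes in detector response.

Could two days of daylight destroy enough metabolite to pull the mean down? Diclofenac and its relatives can photodegrade, and neither the internal standard nor a fresh curve would correct for that. However, they absorb mainly below about 320 nm, which window glass largely removes, and diffuse room light is far weaker than direct sun. Air oxidation should also be slow in capped vials of methanol and acetonitrile. To lower the three-day mean by 10%, a steady loss would have to reach roughly 20% by the last day, which is unlikely under these conditions.

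Each overall mean should therefore be close to the concentration I put in: about 10, 40 and 80 µM, probably within several percent and inside the usual ±15% acceptance limit.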